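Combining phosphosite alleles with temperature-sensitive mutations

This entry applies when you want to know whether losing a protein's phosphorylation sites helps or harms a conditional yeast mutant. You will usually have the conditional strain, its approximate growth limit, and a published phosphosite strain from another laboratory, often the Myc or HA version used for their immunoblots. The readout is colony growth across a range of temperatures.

1. Read the full genotype, and if the allele is tagged, rebuild it with only the intended substitutions before crossing. This matters most because a tag can reverse an interaction. Untagged net1-6cdk suppresses mitotic exit mutants that its TEV-9Myc version reportedly worsens. A matched tagged wild type is insufficient, since the tag may matter only on the mutant protein.

2. Amplify the substituted region from the donated strain, leaving out the tag. This recovers the sites without new mutagenesis.

3. Insert a counterselectable cassette at the native locus of your wild type, then replace it with the fragment, so that nothing extra remains. Use a diploid if disrupting the gene impairs growth.

4. Sequence the whole gene and confirm its native stop codon, because recombination may bring in only some sites.

5. Recheck the allele's known defect, which may have been established only with the tag present. For net1-6cdk, Cdc14 should stay in the nucleolus in early anaphase.

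6. Cross to each conditional mutant and germinate at 23°C so that temperature-sensitive spores survive. Follow the allele by PCR or sequencing, as it has no marker.

7. Confirm that single mutants are still temperature-sensitive, because background variants can mimic rescue. W303 can carry a dominant suppressor of mob1-77.

8. Spot tenfold dilutions of several independent doubles beside single-mutant siblings. Incubate below the growth limit to see enhancement and above it to see suppression. Use upstream deletions only as controls, since they may disrupt other functions.

9. Follow synchronized cells before making claims about timing, which colony growth does not measure.

10. If you disagree with earlier work, compare wild-type and mutant alleles with and without the tag to locate the cause. The evidence for reversal concerns one allele and is partly unpublished, so it gives no reason to abandon tags for protein detection.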